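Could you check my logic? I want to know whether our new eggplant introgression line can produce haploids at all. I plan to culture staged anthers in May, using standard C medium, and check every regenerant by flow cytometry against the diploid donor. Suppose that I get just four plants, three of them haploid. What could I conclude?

Most people would worry about regeneration from the anther wall, but that tissue is diploid and your cytometry identifies haploids.

You are also judging unfamiliar material under a single borrowed condition, which can conceal what it is able to do. A bacterial mutant can seem unprotected by indole against an antibiotic at the customary indole dose, yet be protected at another. Likewise, some eggplants give only callus on C medium but direct embryos on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside.

However, that misleads only when you interpret a failure or compare yields. You are asking whether something is possible, and supposing that it happens. Another medium might give more haploids, but could not cancel those three. Run the cultures on C medium as planned, and if the haploids appear, report that the line can produce them.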